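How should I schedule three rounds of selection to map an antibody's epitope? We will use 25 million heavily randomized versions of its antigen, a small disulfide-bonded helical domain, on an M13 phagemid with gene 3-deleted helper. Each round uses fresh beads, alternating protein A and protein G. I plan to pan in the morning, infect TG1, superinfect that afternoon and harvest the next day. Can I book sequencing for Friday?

Bead binders are the usual reason for needing extra rounds, but alternating the capture protein already works against them.

Your timetable depends more on each overnight culture, where a mixed population will release particles while remaining open to them. Under those conditions, genes that harm one producer may travel to others and drag down the entire harvest. With TG1, F pili provide the opening, and randomized disulfide-bonded domains could provide the harm. That explanation is unproven, but superinfected libraries of this kind can fall several logs short of the parent. You could meet Friday's booking with a map drawn from a depleted pool.

Allow a preliminary couple of days to superinfect and titer the actual library beside the parent. Good library yields would let your schedule stand.

Otherwise, move production into F-negative cells carrying the helper as a plasmid, and allow at least two days per round. Prepare electrocompetent, helper-bearing DH5alpha in advance. On the first day, purify the plasmid pool from TG1, electroporate it into those cells, and grow overnight at 32°C with both antibiotics. Aim initially for 75 million transformants. On the second day, titer on TG1, pan the buffered, blocked supernatant, and recover the eluate in TG1 grown without helper. Every round needs that plasmid preparation and electroporation, so book sequencing for about two weeks after you start.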